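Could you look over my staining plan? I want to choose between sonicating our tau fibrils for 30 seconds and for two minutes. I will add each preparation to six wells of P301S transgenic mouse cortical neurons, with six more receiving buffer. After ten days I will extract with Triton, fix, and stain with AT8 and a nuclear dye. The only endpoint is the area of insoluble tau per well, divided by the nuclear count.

Your plan fits your question. Extraction causes trouble when a neuron that looks blank afterwards is taken as a healthy control. In seeded P301S cultures, detergent removes diffuse and punctate AT8 staining from cells without inclusions. Labs differ in what they see in those cells, so you would check them against unseeded neurons before making that kind of comparison.

You, however, are measuring only insoluble tau per well. Extraction leaves the material you want to count, and nothing in your analysis depends on any cell being healthy.

Spread the three conditions across the plate, and keep detergent concentration, time and temperature the same for every well. Image preselected positions with fixed settings. Use the buffer wells to set one background threshold, apply it with the conditions concealed, and divide the AT8-positive area by the nuclear count. Look at the counts themselves for cell loss, and repeat with independent neuron preparations.

Keep the Triton step, and choose the sonication time that reproducibly gives more insoluble tau without losing cells.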